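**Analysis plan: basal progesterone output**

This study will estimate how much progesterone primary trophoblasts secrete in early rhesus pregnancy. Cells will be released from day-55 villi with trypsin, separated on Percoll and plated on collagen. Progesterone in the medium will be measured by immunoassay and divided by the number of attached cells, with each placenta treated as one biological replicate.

A rate from the first three digests would credit a defined trophoblast population with a mixture's output. Only about 40% of those attached cells are cytokeratin 7-positive and vimentin-negative, and roughly half are unidentified cells bearing both markers. Digests 4–8 of such villi exceed 90%, with no stromal penalty, since vimentin-only cells are around 1% either way. We will therefore perform eight mild digestions and pool the final five. Companion wells will be stained for both markers at 24 h, and preparations with about 90% or more cytokeratin-only cells will enter the analysis.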